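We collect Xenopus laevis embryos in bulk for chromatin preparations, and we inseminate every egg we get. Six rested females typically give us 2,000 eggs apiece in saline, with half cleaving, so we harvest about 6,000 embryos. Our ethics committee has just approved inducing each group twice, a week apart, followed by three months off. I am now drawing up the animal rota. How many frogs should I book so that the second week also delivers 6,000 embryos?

Book about ten females for both weeks. Each should lay around 2,000 eggs again, since one ovulation does not measurably limit the next, but a smaller share may cleave. Copying the first week's booking could therefore leave you about a third short.

Budget for a cleavage proportion of 0.65 × 0.50 = 0.325. The eggs required are your target divided by that proportion, so 6,000 / 0.325 gives about 18,500. That is a little over nine clutches. Because you already use every egg, extra dishes per frog will gain you nothing. Keep the dishes per female the same and add females.

Record each animal's egg count and cleavage in about 200 eggs at both sessions. Handle clutches separately, as they vary enormously, and check the first divisions promptly so that you know which are usable.

You can rely more on the repeat yield than on the 0.65, which is a cautious figure from limited evidence. After several rounds, substitute your mean second-week cleavage divided by your mean first-week cleavage. Include rested females, using the same sperm that day, to check that re-induction explains any decline.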